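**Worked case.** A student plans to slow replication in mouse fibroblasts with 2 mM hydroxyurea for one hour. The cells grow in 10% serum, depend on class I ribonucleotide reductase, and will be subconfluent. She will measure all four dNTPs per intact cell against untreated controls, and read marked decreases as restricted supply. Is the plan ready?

A precursor is being measured while its consumption slows. If production persists in such circumstances, the precursor can pile up. That probably explains why three dNTPs can rise relative to NTPs in hydroxyurea-treated *Sulfolobus*, where low raw values can reflect cell death. Such increases vary between laboratories, and need checking wherever the reductase is spared.

In these fibroblasts it is not spared. Hydroxyurea quenches the tyrosyl radical that the class I enzyme needs, so replication slows because production has been cut. Her units also depend on neither dead biomass nor NTP levels.

The plan is ready as written. She should expect depletion, especially of dATP, and interpret it in the usual way.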